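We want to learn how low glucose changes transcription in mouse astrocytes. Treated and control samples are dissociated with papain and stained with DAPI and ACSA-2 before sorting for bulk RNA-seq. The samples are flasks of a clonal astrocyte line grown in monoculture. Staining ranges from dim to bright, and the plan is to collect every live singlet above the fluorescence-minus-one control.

Begin with what a bulk library measures. For any gene, the RNA collected equals the number of bright events times their average content, plus the number of dimmer events times theirs. Dropping the dimmer events improves cell-type purity only if they disproportionately carry RNA from other cell types.

In dissociated adult mouse brain, they do. ACSA-2-intermediate events supply neuronal and endothelial RNA despite viability, singlet, CD45, CD11b and O1 gating. Neurons need not survive to contribute, since fragments without nuclei can escape DAPI. There, you would use scatter profiles to help separate the populations and collect only ACSA-2-high cells.

These samples, however, come from a clonal astrocyte line grown alone. The flasks never contained neurons or vessels, so the contribution from either is zero at every staining intensity. Intact dim cells belong to the same line as bright ones. Discarding them would reduce yield and could bias the comparison if glucose affects cell size or antigen abundance. The planned gate is therefore right.

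1. Harvest and stain both conditions identically, alternating their processing order.
2. Select cells on forward versus side scatter, leaving out ordinary small debris.
3. Select singlets using forward scatter height versus area, then retain DAPI-negative events.
4. Set the ACSA-2 threshold with the fluorescence-minus-one control, and collect everything above it.
5. Sort similar cell numbers from each independent culture, recording viability and the percentage positive.
6. Extract RNA, check its integrity and prepare libraries in batches that contain both conditions.
7. Test differential expression on gene counts, treating independent cultures as the replicates.

The resulting differences can be read as the response of this line's viable, ACSA-2-positive cells to low glucose.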